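Purification is supposed to deliver an enzyme with all its parts. For the bacterial complex formate hydrogenlyase, an oxygen-free atmosphere containing hydrogen protects one activity, but nearly all of a loosely docked subunit disappears. Hydrogen possibly weakens its hold.

Native gel electrophoresis is supposed to show whether a complex is assembled. Yet one treated with a crosslinking chemical can come apart in the gel while staying whole in solution, possibly because the treatment weakens a contact without bridging it. Either method can understate what was originally together.

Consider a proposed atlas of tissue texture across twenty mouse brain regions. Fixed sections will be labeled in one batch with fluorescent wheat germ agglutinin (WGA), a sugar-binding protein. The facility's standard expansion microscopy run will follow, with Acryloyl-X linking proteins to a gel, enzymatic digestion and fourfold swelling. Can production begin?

This plan also trusts an attachment to last through a disruptive procedure, where marginal ones tend to fail unnoticed. WGA is the loose subunit and the gel its partner. The stain can largely wash out, probably because it has few lysines, the chemical handles that Acryloyl-X uses. Richly textured regions could then enter the atlas as featureless, whatever their brightness before gelation or the facility's record with antibodies.

Accounts from different labs conflict, so production should await a check of WGA signal before and after expansion. Changing the atmosphere or the assay helps the biochemists, but the atlas calls for a stronger tether. Build the pilot around biotinylated WGA, initially 5–20 µg/mL overnight. After washing, add 10–20 µg/mL acrylamide-modified streptavidin overnight, which polymerizes into the gel and keeps the pattern. Digest, rinse away the enzyme, and develop with about 1 µM biotin-coupled fluorophore.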